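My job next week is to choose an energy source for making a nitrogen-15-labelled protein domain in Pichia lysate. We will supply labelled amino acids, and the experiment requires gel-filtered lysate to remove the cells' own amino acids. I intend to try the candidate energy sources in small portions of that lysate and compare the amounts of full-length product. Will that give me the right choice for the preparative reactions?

The cells' unlabelled amino acids have to go, or they will dilute our nitrogen-15. That makes the column part of production as well as part of my screen.

I would worry about screening only in filtered material if I were free to use crude Pichia lysate afterwards. There, fructose-1,6-bisphosphate gives about twice as much green fluorescent protein as creatine phosphate with creatine kinase, so a filtered screen could make me throw away a good option. But extra protein from crude lysate would be no use to us if it were poorly labelled. The ranking I need is the one in filtered lysate, where I expect creatine phosphate to win.

I also have no reason to plan around rescuing fructose-1,6-bisphosphate with NAD, cyclic AMP and phosphate, since I cannot count on that working.

I will run the screen as intended, using one filtered batch, our own template, a few magnesium levels and no-template controls. Creatine phosphate with creatine kinase goes into the draft protocol for the preparative reactions.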